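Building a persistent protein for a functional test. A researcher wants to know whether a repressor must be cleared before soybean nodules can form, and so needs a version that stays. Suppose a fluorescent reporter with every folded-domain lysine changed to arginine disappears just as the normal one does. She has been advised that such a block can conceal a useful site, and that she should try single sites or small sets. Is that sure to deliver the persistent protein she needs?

It is not sure to, but it is the right next experiment. For histone H1.1 in Arabidopsis female spore mother cells, a large folded-domain block is depleted normally, while one of its substitutions alone gives persistence in most lines. Testing single sites exposes such a residue regardless of why the block hides it. Whether the soybean repressor contains one is unsettled, so she should regard its domain as still open.

The distinction matters for her functional test. A block mutant that is still cleared cannot show whether clearance is necessary for nodulation, and abandoning the domain could cost her the mutant that would.

She should rank the lysines by ubiquitination evidence, from another tissue if necessary, and change about six of the best to arginine. She should score depletion blind beside wild type in several independent lines and sequence unexpected negatives. A stabilizing set is then split into the suspected site alone and the remaining sites, while a negative set calls for other sites or small combinations. She should begin the nodulation experiment with the smallest mutant that visibly persists when wild type is gone.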